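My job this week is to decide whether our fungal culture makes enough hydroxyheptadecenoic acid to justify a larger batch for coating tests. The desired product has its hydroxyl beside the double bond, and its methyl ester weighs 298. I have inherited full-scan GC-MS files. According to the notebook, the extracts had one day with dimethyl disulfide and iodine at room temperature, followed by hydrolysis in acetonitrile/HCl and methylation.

I should judge production from the two mono(methylthio) isomers at mass 328. The free allylic alcohol would first have formed mainly its normal adduct, 392 as the methyl ester, but hydrolysis destroys that. Searching there could make me reject a productive culture. I'll identify the thioethers by fragments at 86 plus each group flanking the allylic unit, then sum both isomers. They should represent roughly 60% of the products, with tris(methylthio) compounds minor. That estimate has little evidence behind it, so I'll calibrate with a standard taken through the whole procedure.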